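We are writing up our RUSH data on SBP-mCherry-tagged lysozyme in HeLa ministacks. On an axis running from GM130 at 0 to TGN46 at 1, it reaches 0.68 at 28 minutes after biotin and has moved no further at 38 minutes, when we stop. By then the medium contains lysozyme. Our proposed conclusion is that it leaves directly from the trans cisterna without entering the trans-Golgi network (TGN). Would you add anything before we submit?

Yes, because 32% newly arrived cis cargo plus 68% TGN cargo also averages 0.68. Chase for 60 minutes or more, until the ER empties, and look for movement towards TGN46. Do immunogold electron microscopy at 38 minutes to look for separate cis and TGN pools. Then add a furin site and blot for mostly intact lysozyme in cells but only cleaved lysozyme in medium. Agreement among all three supports TGN passage. Reports from different labs conflict, so check your own construct, and meanwhile claim only cis-to-trans progression.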